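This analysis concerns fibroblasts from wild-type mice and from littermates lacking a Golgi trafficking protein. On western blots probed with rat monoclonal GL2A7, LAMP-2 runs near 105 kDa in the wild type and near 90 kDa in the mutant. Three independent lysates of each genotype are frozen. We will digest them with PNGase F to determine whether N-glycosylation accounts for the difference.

The digests will be read with a LAMP-2 antibody validated on the deglycosylated mouse protein. With GL2A7 we expect blank digested lanes, which cannot show whether the genotypes converge. Our first candidate will target the unglycosylated cytoplasmic tail, subject to an isoform check.

Each lysate will be denatured, divided and incubated with or without enzyme. The same reactions will be probed for LAMP-1 with C54H11 to monitor digestion. At 0.11 kDa per mature residue, plus remaining O-glycans, we predict a LAMP-2 product of roughly 40-50 kDa.

If the genotypes differ in the mock lanes and converge after digestion, we will attribute the difference to N-glycosylation. Blank lanes will count as evidence of neither abundance nor complete digestion.

Because evidence on GL2A7 is limited and laboratories disagree, we will test it on a duplicate membrane. A blank digest with a normal mock and strong, shifted LAMP-1 will indicate lost recognition, confirmed if the tail antibody detects the product. A blank mock will prompt a review of handling and proteolysis.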